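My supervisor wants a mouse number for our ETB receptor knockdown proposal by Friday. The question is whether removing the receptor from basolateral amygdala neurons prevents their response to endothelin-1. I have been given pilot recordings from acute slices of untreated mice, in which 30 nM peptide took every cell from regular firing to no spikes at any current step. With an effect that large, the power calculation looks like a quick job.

I cannot use that effect size. At 30 nM, endothelin-1 constricts slice vessels, which can wreck recordings and eliminate spikes. Neuronal knockdown might leave that silencing intact, and we would wrongly dismiss ETB.

First I need a new pilot at about 200 pM, going lower unless vessels stay unchanged and series resistance holds within 15% for 30 minutes. That dose has little evidence behind it, so those checks matter. I expect only a partial drop in firing. That smaller effect, with its variation between mice, will go into my calculation, probably raising the animal count.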